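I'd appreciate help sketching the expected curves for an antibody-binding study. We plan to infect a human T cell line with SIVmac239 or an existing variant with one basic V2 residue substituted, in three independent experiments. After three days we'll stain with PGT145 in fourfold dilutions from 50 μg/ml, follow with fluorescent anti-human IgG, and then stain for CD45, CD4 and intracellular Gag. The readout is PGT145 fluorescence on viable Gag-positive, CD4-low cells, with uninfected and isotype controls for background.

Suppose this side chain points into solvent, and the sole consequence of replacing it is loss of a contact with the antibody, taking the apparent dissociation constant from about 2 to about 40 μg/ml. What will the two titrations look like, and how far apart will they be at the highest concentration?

Over three days, an infected cell makes Gag, downregulates CD4, and continually delivers Env to its surface and retrieves it. A substitution that altered this traffic would change the height of the curve independently of recognition. Here, however, the side chain faces solvent and its replacement only removes an antibody contact, so both viruses should display equal amounts of trimer. Gating on viable Gag-positive, CD4-low cells also selects a comparable stage of infection.

Once PGT145 is added, each trimer binds and releases antibody until the first wash, after which lost antibody is not replaced. The variant may lose more during washing and secondary staining. That could matter considerably if the constants came from solution measurements, but apparent constants for cell staining already include such losses. Cold, consistently timed washes and fixation before permeabilisation should keep them applicable.

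The background-subtracted signal should then follow C/(C + Kd), as a fraction of a shared maximum. At 50, 12.5, 3.1, 0.78 and 0.20 μg/ml, wild type gives approximately 96%, 86%, 61%, 28% and 9%. The variant gives approximately 56%, 24%, 7%, 2% and 0.5%.

On a logarithmic concentration axis, the sketch should show two sigmoids of the same shape, with the variant shifted twentyfold to the right, a little over two dilution steps. Wild type nearly reaches its plateau, while the variant is just past its midpoint and still climbing at the highest dose. At 50 μg/ml, the variant should give about 58% of the wild-type signal, a gap of only 1.7-fold. The ratio widens towards twentyfold with dilution, until the variant disappears into background. Its lower top point reflects incomplete saturation and should not be drawn as a lower plateau.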